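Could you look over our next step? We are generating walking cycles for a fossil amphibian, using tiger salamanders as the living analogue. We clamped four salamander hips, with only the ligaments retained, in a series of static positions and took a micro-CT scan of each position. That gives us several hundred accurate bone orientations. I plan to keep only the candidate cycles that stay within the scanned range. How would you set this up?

That filter could discard the salamander's own walk. CT measures precisely where you clamped each hip, but living extension can run around 20° beyond cadaver values. The figure is weakly established, so do not adopt it as a cutoff.

Your priority should be obtaining whole-stride poses from walking tiger salamanders, ideally with two X-ray views. Try those poses on the fossil, and see whether your filter would have rejected them.

Next, chart each scanned hip's extremes in all three rotations together. Look for sparse positions and gentle loading at the edges. Add firmer positions if the ligaments stay intact and unstretched.

For each disputed orientation matrix A, minimise arccos((trace(AᵀB) − 1)/2) over scanned matrices B. Do likewise for each hip against the other three. Retain candidates whose gaps resemble those between hips, remembering that all four may have been underloaded.

Then publish the surviving cycles under both scanned and relaxed bounds. Eliminate those needing intersecting bones, dislocation or rotations far beyond credible variation. Surviving this screen does not show that the fossil animal used a cycle.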